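**The buffer can hide a pectate lyase's ability to macerate leaves**

At least one purified nematode pectate lyase with an acidic optimum macerates *Nicotiana benthamiana* leaves within five hours when infiltrated in pH 3.8 buffer, yet causes only faint yellow lesions after a week in phosphate-buffered saline (PBS, pH 7.4). Another, with an alkaline optimum, causes visibly stronger necrosis in pH 8.8 buffer than in PBS. Putting every enzyme in PBS seems the fair comparison, but it can make you discard a destructive enzyme as nearly inactive.

The likely explanation is that the better buffer brings each enzyme near its pH optimum, which can range from about 4 to 9 within one species. However, PBS could simply be a poor vehicle, for example if its phosphate ties up the calcium these enzymes need. A phosphate-free buffer near the optimum covers both possibilities.

By default, find each enzyme's optimum first. One workable recipe is to add 10 µL of enzyme (0.1 to 1 mg/mL) to 190 µL of 50 mM buffer containing 0.2% polygalacturonic acid and 0.1 mM CaCl2. Use acetate at pH 3.8, 4.5 and 5.8, Tris at 6.8 and 7.4, and glycine at 8.8, 9.0 and 10.0. After 30 minutes at 45 °C, stop with 300 µL of 0.03 M phosphoric acid and read absorbance at 235 nm against matching enzyme-free blanks.

Dialyze each enzyme into buffer at or near its optimum, and infiltrate at 0.3 to 0.5 mg/mL beside that buffer alone. This control reveals direct buffer injury, though not whether the buffer makes tissue easier to digest. Whether individual buffers rank enzymes more accurately is unproven, so report each result with its buffer.

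If you want one shared buffer, choose a phosphate-free one and check it using the enzymes with the lowest and highest optima. Infiltrate equal, nonsaturating amounts of each in its optimal buffer and the shared buffer, with salt and calcium matched, beside each buffer alone. Score at five hours, two days and seven days. If each enzyme causes clear, similar damage in both its buffers, the shared buffer is reasonable. Otherwise, keep individual buffers.

The advantage over PBS holds for at least some His-tagged nematode enzymes made in *E. coli*. It is unproven for other pectate lyases and hosts, but allow for it. Do not use the optimum to predict damage in transient expression, where alkaline enzymes can be the most damaging while one matched to the leaf's pH is mild. The acidic enzyme that macerates within hours also looks mild there.

Before calling a purified pectate lyase inactive on leaves, infiltrate it in a buffer near its own optimum.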